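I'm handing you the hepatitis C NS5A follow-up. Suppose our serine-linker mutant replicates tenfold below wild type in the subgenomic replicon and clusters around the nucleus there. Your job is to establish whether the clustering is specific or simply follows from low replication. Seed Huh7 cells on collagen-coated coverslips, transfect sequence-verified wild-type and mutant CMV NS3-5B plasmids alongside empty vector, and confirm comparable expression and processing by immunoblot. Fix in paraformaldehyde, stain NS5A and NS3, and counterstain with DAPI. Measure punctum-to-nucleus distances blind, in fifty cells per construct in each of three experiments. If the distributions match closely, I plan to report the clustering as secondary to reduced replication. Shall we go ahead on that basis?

Expressing NS3-5B from CMV usefully separates protein production from replication. Your immunoblot should catch instability or faulty cleavage, empty vector covers antibody background, and NS3 staining shows whether other replicase components move with NS5A. If the mutant alone still clustered, that would be good evidence of an effect independent of replication.

Matching distributions are harder to interpret, because the plasmid changes more than the replication difference. It supplies abundant protein continuously, without a replicating genome. NS3-5B can remodel membranes and form puncta under those conditions, but these need not behave like working replication complexes. If the linker affects the dispersal of RNA-containing complexes, or if plentiful protein overcomes its defect, both constructs could look alike despite a specific phenotype in the replicon, although findings conflict on whether plasmids really mask NS5A mislocalization. Equal bands show that the constructs match each other, but do not show that either represents the replicon.

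The kind of match also matters. If both are dispersed, then protein with no replication at all has failed to cluster, which hardly demonstrates that low replication causes clustering. If both are perinuclear, that fits your explanation, but it also fits overexpression crowding the perinuclear membranes and concealing a difference. Neither outcome shows what happens when wild-type replication falls tenfold.

I would run the plasmid experiment with one addition: titrate an NS5B inhibitor such as sofosbuvir until the wild-type replicon has roughly the mutant's RNA level, then image it beside both untreated replicons, comparing cells with similar NS5A signal. An NS5A inhibitor would be unsuitable because it can relocate the protein directly. If the suppressed wild type clusters and the plasmids match, we can report the clustering as probably secondary. If it stays dispersed, a specific defect remains plausible. I am fairly confident that the plasmid match alone would risk dismissing a real phenotype.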